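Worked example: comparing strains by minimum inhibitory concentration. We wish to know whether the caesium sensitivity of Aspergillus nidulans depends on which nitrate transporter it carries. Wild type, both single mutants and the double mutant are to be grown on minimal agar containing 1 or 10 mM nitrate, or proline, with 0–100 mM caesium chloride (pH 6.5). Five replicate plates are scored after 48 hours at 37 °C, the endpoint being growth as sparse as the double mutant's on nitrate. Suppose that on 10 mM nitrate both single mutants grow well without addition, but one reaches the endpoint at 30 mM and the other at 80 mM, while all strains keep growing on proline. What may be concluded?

When nitrate is the sole nitrogen source, growth depends on its uptake, and each single mutant relies on the one transporter it retains. The double mutant shows what growth without that uptake looks like. Proline enters by a separate route, so those plates test whether the salt harms the fungus generally. A lower endpoint concentration on nitrate therefore means that growth through the remaining transporter is more easily inhibited.

Caesium chloride supplies two ions, so could chloride be responsible? It would have to suppress growth at only 30 to 80 mM. A. nidulans grows on nitrate medium containing several hundred millimolar sodium or potassium chloride, and continued growth on proline also argues against general salt stress. Chloride would have to be a strong, specific competitor at transporters that are highly selective for nitrate, with 10 mM nitrate present. That is too unlikely to alter the interpretation.

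We may conclude that, on 10 mM nitrate, caesium sensitivity depends on which transporter the strain carries. The mutant reaching the endpoint at 30 mM is roughly 2.7 times as sensitive as the one reaching it at 80 mM, within the resolution of the concentration steps. Since both grow well without caesium and keep growing on proline, the inhibition is specific to nitrate-dependent growth. The more vulnerable route is the one through the transporter that the 30 mM mutant still possesses.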